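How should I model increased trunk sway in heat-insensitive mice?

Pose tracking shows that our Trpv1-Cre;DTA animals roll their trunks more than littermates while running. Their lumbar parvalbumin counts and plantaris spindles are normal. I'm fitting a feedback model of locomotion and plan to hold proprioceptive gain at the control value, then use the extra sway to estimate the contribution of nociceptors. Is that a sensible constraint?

Don't fix that gain for the trunk yet. Trpv1-Cre recombines prenatally in a molecularly distinct set of proprioceptors serving back muscles. They are scarce in lumbar ganglia, and plantaris says nothing about them, so your model could assign their contribution to nociceptors.

Compare mutants with littermates for T6-T9 parvalbumin cell numbers, innervated erector spinae spindles, and VGLUT1 contacts on median versus lateral column motor neurons. The extent of killing has to be measured in your cross. If the back pathway is depleted, sway alone cannot separate the two sensory contributions.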